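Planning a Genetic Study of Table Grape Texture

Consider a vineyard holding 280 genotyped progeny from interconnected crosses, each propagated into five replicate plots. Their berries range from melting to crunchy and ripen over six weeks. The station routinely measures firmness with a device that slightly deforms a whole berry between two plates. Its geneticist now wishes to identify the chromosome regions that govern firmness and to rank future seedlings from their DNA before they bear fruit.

The central decision is to record skin and flesh as two hand-scored primary traits, with the device in a supporting role. Whole-berry deformation can miss much of the genetic variation that trained fingers detect. One untested explanation is that it merges skin, flesh, size and turgor, concealing loci that affect the tissues differently.

1. Bring all assessors together to learn two scales of nine points. Skin runs from very fragile to very strong, and flesh from very soft to very firm. Agree on one technique for each, such as a thumb rub and a light squeeze.

2. Sample ripe berries and assess them on the day of harvest. Three per plot is a reasonable starting point.

3. Use the device first, since handling softens fruit. Then enter both scores, the assessor and the date for every berry.

4. Analyze each trait separately as value = genotype + date + assessor + error. Genotype is fixed, while date and assessor are random. Apply likelihood ratio tests to the random terms and to block, whose effect date may absorb.

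5. Use the adjusted genotype means, weighted by replication, for mapping and prediction. If plot values are needed, replace genotype with plot.

6. Refit with genotype random and calculate H² = Vg/(Vg + Ve/r) for every measure. Here Vg is genotypic variance, Ve is residual variance and r is the number of replicates.

7. Divide the genotypes randomly into 80% for training and 20% for validation about 100 times, correlating predictions with validation means.

8. Retain both scores unless the device equals or exceeds them in steps 6 and 7. A positive correlation between methods does not establish that.

9. Where many loci contribute, prefer genomic prediction to selection on single markers.

This advice rests on limited experience in strawberry, making the comparison essential in grape. Fingers may struggle among uniformly firm selections, while extra berries or steadier temperatures might improve the device. Destructive penetrometers are a separate option worth testing when fruit can be spared.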